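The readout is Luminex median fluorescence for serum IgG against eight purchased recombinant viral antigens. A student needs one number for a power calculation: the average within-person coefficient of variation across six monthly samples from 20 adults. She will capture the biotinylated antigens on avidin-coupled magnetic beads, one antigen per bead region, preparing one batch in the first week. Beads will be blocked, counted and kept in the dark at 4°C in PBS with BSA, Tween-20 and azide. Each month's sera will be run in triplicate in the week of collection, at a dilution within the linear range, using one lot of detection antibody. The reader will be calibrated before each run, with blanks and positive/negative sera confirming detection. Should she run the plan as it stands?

I want this CV to reflect how much a person's IgG varies between months. If it does, six readings will differ because the sera differ. Could six identical sera give a similar spread under this plan?

Triplicates reduce pipetting noise, the linear dilution avoids compression, and one detection lot removes lot changes. Calibration holds the reader steady, though it says nothing about the antigen on the beads.

One bead batch removes differences between preparations, but that batch will be fresh for the first samples and about five months old for the last. Avidin holds biotin tightly, azide prevents growth, and darkness protects the bead dyes. None of these ensures that eight different recombinant proteins keep their epitopes in buffer at 4°C. Some may, but I have no stability data.

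Would plausible decay matter? A steady fall from 100 to 70 over six runs gives a CV of about 13% in someone whose antibodies never changed. That could rival the biological variation and substantially inflate the sample size. The positive serum would still read positive, so confirming detection would not catch it. Since collection month, bead age and assay run coincide, she could not cleanly separate them afterwards.

I could normalise to the positive serum, but that assumes its antibodies track epitope loss as everyone else's do. Fresh beads each month would substitute preparation differences for ageing. However, she needs only one number at the end, and IgG keeps well frozen, so nothing requires monthly assays.

I would change the schedule. She should freeze aliquots at −80°C as they are collected, prepare the beads after the last collection, and run everything within a few days, keeping each person's six samples on one plate. The resulting CV will suit a main study whose samples are batched the same way.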